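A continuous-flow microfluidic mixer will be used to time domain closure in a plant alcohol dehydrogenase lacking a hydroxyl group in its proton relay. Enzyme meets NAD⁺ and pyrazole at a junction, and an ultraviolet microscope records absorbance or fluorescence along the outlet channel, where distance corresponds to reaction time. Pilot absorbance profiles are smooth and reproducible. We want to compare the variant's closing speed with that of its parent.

The natural first move is to raise pyrazole until the profiles stop changing. However, bound pyrazole must still shed a proton, a first-order step that this mutation may slow and that no concentration can accelerate.

We will therefore image tryptophan fluorescence for both proteins with three separate trapping ligands: pyrazole, trifluoroethanol (no adduct) and caprate (already ionized), varying ligand and NAD⁺. Closure constants will come from a global kinetic fit to the fastest ligand's profiles and remain model-dependent. Motion that precedes ligand binding must have identical constants throughout, so a uniquely slow ligand is reporting its own chemistry.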